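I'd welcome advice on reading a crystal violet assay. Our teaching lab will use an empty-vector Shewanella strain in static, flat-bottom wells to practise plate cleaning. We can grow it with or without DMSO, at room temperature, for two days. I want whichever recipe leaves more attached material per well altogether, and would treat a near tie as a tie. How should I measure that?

Your material will sit in two places that may respond differently, and totals understate changes confined to one place. With this organism, DMSO chiefly encourages growth on the floor, while an empty vector can produce a surface ring so thick that a twofold effect scarcely registers. That misleads anyone asking whether anaerobic respiration promotes attachment.

It may happen in your wells too, but you are choosing by total load. Ring material counts toward that just as floor material does, so if it makes the recipes nearly equal, that is your correct answer.

Use the ordinary whole-well method. Rinse, stain and dry replicate 200 µL cultures, then dissolve everything in 250 µL of 30% acetic acid for 15 minutes. Read at 590 nm, subtract blanks, and pick the higher mean.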